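When does a routine total conceal a working treatment? In cultured neurons, removing a restraining enzyme activates Src kinases near the cell surface, yet blots of whole cells barely change. Unaffected kinase deeper inside probably drowns out the signal.

In biofilm plates, oxygen-free respiration can boost the layer on the floor of a well. If a bulky rim of bacteria is stained and extracted with it, the gain may go unseen. Both readouts collect from a wider area than the one that responds.

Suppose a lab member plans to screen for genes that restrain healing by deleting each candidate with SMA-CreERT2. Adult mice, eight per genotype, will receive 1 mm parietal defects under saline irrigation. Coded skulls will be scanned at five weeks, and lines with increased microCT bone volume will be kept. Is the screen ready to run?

Here too, the measurement extends beyond the intervention. The outer surface and leading edge are equivalent to the membrane kinase or floor layer. Dural bone, roughly 60% of new growth and barely targeted by this driver, supplies the unchanging bulk. A 50% gain at the targeted sites adds only about 20% to new bone, or 6% to a volume that is 70% old bone. Useful lines could be discarded, so amend the plan first.

1. Map recombination in injured reporters, using the screen's tamoxifen schedule.
2. Name new bone area at the labeled sites as the primary outcome, with microCT secondary.
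3. Preserve both surfaces, decalcify, and cut central sagittal sections with at least 0.5 mm of flanking bone.
4. Stain with hematoxylin and eosin, find the cement line, and trace outer, edge and dural new bone separately.
5. Average each area per mouse and select lines on the labeled sites, using the dural surface as an internal comparison.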